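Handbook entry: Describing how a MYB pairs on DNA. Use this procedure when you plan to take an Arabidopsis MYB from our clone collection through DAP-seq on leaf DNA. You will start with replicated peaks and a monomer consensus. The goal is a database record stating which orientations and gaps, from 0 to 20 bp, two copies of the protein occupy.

1. Count consensus pairs at wide gaps, because counting works where both halves resemble the monomer.

2. For tight gaps, run high-throughput SELEX with full-length protein and 101-bp random inserts. Build dimer matrices from enriched seeds and their single-mismatch neighbors, constraining neither half. This step matters most, since an outward-facing pair at 0–1 bp can prefer entirely different bases in one half. AtMYB2 does so in vitro, although most relatives lack its particular sites.

3. Scan real and shuffled peaks, starting at p = 0.00001, and divide real by shuffled hits to allow for chance matches.

4. Change any altered half's informative bases and rescan. Expect a severalfold drop. Without one, the normal half may account for the enrichment.

5. Check whether adding the dimer to the monomers improves precision–recall area on bound and unbound 200-bp windows, since a gain supports the motif.

6. Confirm dimer binding by gel shift, titrating protein against intact, mutated-half and single-site probes.

While matrices are pending, enter unenriched tight arrangements as "unresolved."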